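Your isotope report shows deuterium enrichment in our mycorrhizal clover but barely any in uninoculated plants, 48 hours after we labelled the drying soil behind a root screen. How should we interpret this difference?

The difference most likely means that hyphae helped move labelled water from behind the screen to the clover. It does not yet show how much they supplied, or whether the water travelled inside them or along their surfaces.

The main alternative is that mycorrhizal plants were larger or thirstier and drew more water through the screen by capillary flow. That is plausible if soil touched both sides, and much less so with an air gap. Compare enrichment against shoot mass or transpiration, and inspect the screens for root penetration. The low enrichment in controls argues against general leakage or vapour transfer.

The screen may also have cut the controls off. Drying loam can lose contact with mesh, so hyphae may only restore flow that undivided soil would allow. This depends on the soil, so before extrapolating, dry fungus-free cores with and without the screen and compare the drop in water potential across the middle.

To estimate the contribution in these pots, subtract control enrichment from that of the mycorrhizal plants, then divide by the labelled soil water's enrichment above background, all in atom percent. Use measured soil water, since the added label gets diluted. Root crown or stolon water is better than leaf water, which is altered by evaporation. Treat the result as a snapshot, because 48 hours may not be steady state.

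The decisive follow-up is to label inoculated pots with an air gap, severing the hyphae in half of them just beforehand, and sample at 24, 48 and 72 hours. If enrichment falls to control levels after severing, you have good evidence for a hyphal pathway, though not for a benefit in undivided soil.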